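A chemist who sees faint ketone labelling in river organic matter might hastily decide that ketones are scarce, or that more reagent is needed. Yet labelling peaks at a middling dose and, for reasons unknown, falls with large excess. A weak result under forcing conditions may therefore be a product of the forcing.

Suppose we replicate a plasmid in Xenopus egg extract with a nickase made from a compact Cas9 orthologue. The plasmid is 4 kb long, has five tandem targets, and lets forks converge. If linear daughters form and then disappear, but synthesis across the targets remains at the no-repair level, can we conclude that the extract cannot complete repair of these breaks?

We too would be reading a single high dose, with targets in place of reagent and synthesis in place of label, and might underrate the extract. With standard H840A nickase, five tandem targets suppress completion that is detectable with one, probably through persistent binding. Broken molecules still move into large products, so their disappearance doesn't prove completion. The orthologue is untested, so check it as follows.

1. Run a single-target plasmid and a nuclease-dead control, in about six replicates.
2. From early linear (L) and circular (C) signals, calculate collapse as f = 2L/(L + C).
3. At two hours, test whether the normalised spanning fragment exceeds 1 − f/2.
4. If it doesn't, test gel-purified circles with tandem Nb.BsmI nicks, protected by flanking Tet repressor, before blaming the extract.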